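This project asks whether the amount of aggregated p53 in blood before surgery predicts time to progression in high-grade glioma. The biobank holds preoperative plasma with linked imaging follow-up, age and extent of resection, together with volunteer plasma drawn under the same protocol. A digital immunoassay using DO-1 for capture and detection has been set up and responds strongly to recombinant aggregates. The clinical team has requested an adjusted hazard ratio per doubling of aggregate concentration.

Select the detector on real plasma before generating any values for the survival model. Native p53 dimers and tetramers can bind DO-1 twice, so the existing assay probably counts normal protein, and its hazard ratio could say little about aggregates.

We will run at least ten patients and ten volunteers on DO-1 beads, detecting in parallel with DO-1 and with biotinylated PAb240, which recognises an epitope uncovered by unfolding. With progression data masked, we will adopt the pair that distinguishes the groups while keeping volunteers close to blank. We expect this to be PAb240, despite its lower signal. Recombinant response will carry no weight, since it favours the less discriminating pair.

The locked assay will report particle equivalents against silica particles bearing both epitope peptides. Log2 concentration will enter a Cox model with age and extent of resection, repeated after normalisation to total protein.

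Unfolded monomers may contribute, so pull-down and super-resolution imaging will check that aggregates are present. Levels will not stand in for TP53 mutation status. Prognostic value is unproven and will require independent validation.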